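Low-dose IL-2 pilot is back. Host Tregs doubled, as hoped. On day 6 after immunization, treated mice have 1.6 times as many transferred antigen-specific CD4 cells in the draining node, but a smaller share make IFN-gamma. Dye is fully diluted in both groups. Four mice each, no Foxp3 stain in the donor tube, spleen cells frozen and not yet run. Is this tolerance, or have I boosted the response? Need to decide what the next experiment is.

It could be either, but my bet is that IL-2 expanded donor cells that aren't Th1 effectors, possibly including Tregs. First multiply each mouse's donor count by its IFN-gamma-positive fraction. With 1.6 times as many cells, that fraction must fall below about 63% of the control value to give fewer producers.

The alternatives are that IL-2 boosted CD25-positive effectors, or that cells accumulated in the node instead of leaving. Fully diluted dye can't separate these, and with four mice the difference could be noise.

Thaw the spleens before using more animals. Stain for viability, the donor marker, CD4, Foxp3, CD25 and T-bet, and restimulate a rested aliquot for cytokines. More donor Tregs with fewer effectors favors regulation, more effectors at both sites suggests boosting, and fewer splenic donor cells raises retention.

The deciding experiment is a rechallenge. Immunize six to eight mice per group with IL-2 or vehicle, then rechallenge three to four weeks after stopping treatment, including previously unimmunized controls. Count donor cytokine producers in node and spleen, and measure ear swelling. A weaker recall response with an intact response to an unrelated antigen supports tolerance. If you can, add a day 3 cohort with Foxp3 staining, when the dye should still resolve divisions.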